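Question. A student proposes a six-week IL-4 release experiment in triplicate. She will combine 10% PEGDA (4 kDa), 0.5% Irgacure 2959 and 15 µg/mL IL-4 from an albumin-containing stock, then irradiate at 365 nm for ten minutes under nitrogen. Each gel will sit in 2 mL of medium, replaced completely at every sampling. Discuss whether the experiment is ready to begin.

Model answer. The design exposes a delicate, very dilute component to the chemistry that sets the material. Side reactions too slight to matter for a bulk ingredient can exhaust a minor one.

Here the minor component is IL-4, and radicals probably damage or immobilise it. Detectable release under these conditions is below 2%, so she risks reading six weeks of nearly empty samples as very slow diffusion. Albumin cannot be assumed to protect it, and may contribute to the loss.

She should instead introduce IL-4 after polymerisation. Blank gels should be cured with 5% sulfopropyl acrylate, an anionic comonomer that slows the cationic protein's escape to a timescale of weeks. After five days of washing, sterilisation and three rinses, each should spend 24 hours at 37 °C in five times its cast volume of 2 µg/mL IL-4. Release should then be expressed as a fraction of measured uptake.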